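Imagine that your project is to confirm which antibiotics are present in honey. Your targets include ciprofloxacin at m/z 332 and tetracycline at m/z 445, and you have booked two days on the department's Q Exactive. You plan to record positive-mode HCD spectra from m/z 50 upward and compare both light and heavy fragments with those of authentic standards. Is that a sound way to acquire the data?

Yes, it is. Precursors of this size, with a scan beginning at 50, would give us pause on an Orbitrap Fusion. There, fragments above about five times the lower limit can be poorly detected, so compounds heavier than roughly m/z 250 may give disappointing spectra. The case for that is modest, and experience is mixed from lab to lab. A Fusion user should therefore run a standard near m/z 400 from both 50 and 85, and move up only if the heavy fragments strengthen while the light ones stay put.

But look at which instrument you booked. It is a Q Exactive, where starting at 50 works for small molecules like these. Having an Orbitrap analyzer and using HCD is not enough reason to borrow a workaround from another model, especially one that throws away every fragment below 85.

So do what you would normally do. Run blanks and standards alongside the honey extracts, compare retention times and fragments, and leave the scan starting at m/z 50.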